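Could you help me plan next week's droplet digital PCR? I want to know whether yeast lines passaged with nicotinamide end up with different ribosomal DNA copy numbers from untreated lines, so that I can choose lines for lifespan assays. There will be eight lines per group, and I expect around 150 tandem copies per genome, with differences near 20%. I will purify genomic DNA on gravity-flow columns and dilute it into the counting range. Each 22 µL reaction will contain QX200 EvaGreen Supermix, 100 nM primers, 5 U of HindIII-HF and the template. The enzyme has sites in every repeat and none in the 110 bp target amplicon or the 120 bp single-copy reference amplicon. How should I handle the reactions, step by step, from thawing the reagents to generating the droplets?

My starting point would be to assemble everything on ice and make droplets straight away, but I need to check whether that counts every repeat.

HindIII spares both amplicons, so target destruction is not a concern. Yeast lacks methylation that would block it, and column-purified DNA should carry little inhibitor. Dynamic range is workable: three rDNA copies per droplet corresponds to 3/150 = 0.02 reference copies, or about 0.02 × 15,000 = 300 positives per well. That gives 1/√300, about 6%, counting error, so replicate wells are needed.

Timing is less secure. Gravity columns yield long DNA, and repeats must separate before partitioning, since linked copies enter one droplet and count once. Having enzyme in the mix does not ensure cutting if it stays cold. I could get clean-looking droplets but undercount, with differences that track fragment length or waiting time. A deliberate warm hold costs little, and the hot-start polymerase should remain inactive.

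So I would thaw the supermix, primers and DNA at room temperature, vortex the supermix thoroughly, mix the others and spin everything down, keeping the enzyme cold. I would prepare separate target and reference master mixes, allowing per well 11 µL of 2× supermix, primers to 100 nM, water and, last, 5 U of HindIII-HF.

Next I would dispense triplicates, interleaving treated and untreated lines, and add the same well-mixed DNA dilution to both assays to reach 22 µL. I would seal, mix, spin and incubate at 37 °C for 15 minutes, then allow five minutes at room temperature. Finally, I would load 20 µL per cartridge sample well without bubbles, add 70 µL of EvaGreen droplet oil to each oil well and generate droplets.

I am fairly confident this will resolve 20% differences. My one check would be to digest one sample for 45 minutes too, and lengthen the hold for all if its copy number rises.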